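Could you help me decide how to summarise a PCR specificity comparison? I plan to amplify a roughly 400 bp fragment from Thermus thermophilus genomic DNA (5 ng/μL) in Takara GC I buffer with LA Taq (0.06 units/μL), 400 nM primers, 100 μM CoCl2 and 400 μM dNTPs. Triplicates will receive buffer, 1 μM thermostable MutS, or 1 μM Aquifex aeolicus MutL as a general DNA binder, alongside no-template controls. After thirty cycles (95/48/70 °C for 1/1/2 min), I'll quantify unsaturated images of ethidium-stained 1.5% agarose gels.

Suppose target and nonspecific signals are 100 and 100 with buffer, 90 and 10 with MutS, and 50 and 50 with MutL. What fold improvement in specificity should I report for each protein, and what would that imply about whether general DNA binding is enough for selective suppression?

Report a ninefold improvement for MutS and no improvement (onefold) for MutL, defining specificity as target signal divided by nonspecific signal. That would indicate that general DNA binding, as represented by MutL here, is not enough for selective suppression.

The ratio is 100/100 = 1 with buffer, 90/10 = 9 with MutS and 50/50 = 1 with MutL. MutS removes 90% of the nonspecific product at a cost of only 10% of the target, whereas MutL halves both. The MutL comparison would say little if the protein had no effect under these cycling conditions, but it clearly affects amplification at the same concentration as MutS, without discriminating between products. It also shows that simply lowering overall yield does not improve the ratio.

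Calculate the ratio for each lane after background subtraction, divide by the mean buffer ratio, and give the mean and spread of the triplicates. Put target retention alongside it, 90% for MutS and 50% for MutL, so readers can see both the selectivity and its cost in yield.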